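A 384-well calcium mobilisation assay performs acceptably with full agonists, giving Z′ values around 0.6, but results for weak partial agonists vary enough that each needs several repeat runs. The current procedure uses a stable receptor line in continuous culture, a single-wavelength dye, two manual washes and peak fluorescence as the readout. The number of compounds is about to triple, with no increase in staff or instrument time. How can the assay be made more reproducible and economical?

Switch first to a no-wash calcium kit with a quencher. Manual washing causes uneven cell loss and residual volumes that swamp small responses, and fewer repeats should offset the price.

Next, use one large batch of assay-ready frozen cells, because partial agonist responses are especially sensitive to drifting receptor expression. Fix seeding density, loading time, temperature and DMSO concentration.

Divide each trace by its own baseline, and test on existing data whether integrated response beats peak. Include a reference partial agonist on every plate for quality control, since full agonist Z′ flatters performance.

Validate with about 20 compounds over three days, also trying half-strength dye to save money. Then screen in duplicate at one concentration, reserving curves for hits. If weak responses remain marginal, confirm those with IP1 accumulation.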